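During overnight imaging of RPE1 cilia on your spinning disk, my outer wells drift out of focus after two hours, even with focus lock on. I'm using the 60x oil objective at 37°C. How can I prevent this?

The likeliest cause is the oil film thinning as the objective travels, which makes the lock fail. Use oil rated for 37°C, spread it under every well you'll visit, slow the stage and cluster samples centrally.

Next is thermal drift. Warm the enclosure and objective for at least two hours, and the mounted plate for 45 minutes before setting offsets. Also check that the plate sits flat and the objective clears its skirt and holder.

To distinguish these, inspect a failed well. If re-oiling restores focus, it's the oil. If the lock holds but the plane has shifted, suspect temperature.

Stacks spanning 6 to 8 µm will absorb small shifts. If problems persist, use a chambered coverslip to shorten travel, or a 40x air objective if you can spare the resolution.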